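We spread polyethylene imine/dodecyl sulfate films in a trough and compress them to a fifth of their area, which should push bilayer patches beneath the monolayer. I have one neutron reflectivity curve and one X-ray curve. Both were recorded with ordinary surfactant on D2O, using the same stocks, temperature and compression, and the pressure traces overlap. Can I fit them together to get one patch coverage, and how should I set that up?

Yes, fit them with one structure and one coverage. Coverage needs separate treatment when contrasts are made by deuterating the surfactant or changing the water, because structures beneath the monolayer can vary with isotopic composition. Both of your curves come from ordinary surfactant on D2O. Only the radiation changed, so that concern does not arise.

1. Build a stack of chains, headgroups, bound polymer, bilayer patches and the polymer beneath the patches.

2. Calculate each layer's scattering length density as Σφᵢρᵢ, where φᵢ is a component's volume fraction and ρᵢ is its scattering length density. Use separate neutron and X-ray values of ρᵢ, and correct the polymer's neutron value for proton exchange.

3. Simulate both curves from zero coverage to beyond what you expect, so that you know which parts of the data constrain the patches.

4. Share all thicknesses and volume fractions, including those of the patches and their polymer. Require equal molar amounts of chains and headgroups. Give each instrument its own resolution, background and scale factor.

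5. Refine both curves together from several starting values. Inspect the residuals, and check how strongly coverage correlates with patch thickness and polymer content.

6. Calculate the total surfactant excess as Γ = Σφd/(N_A V), where φ is the surfactant fraction in each layer, d is the thickness, N_A is Avogadro's number and V is the surfactant's molecular volume. A full dodecyl sulfate monolayer holds about 4.2 μmol/m², so a complete monolayer with patches should exceed that.

Report the shared coverage with its uncertainty, and state that it describes ordinary surfactant on D2O at this compression.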